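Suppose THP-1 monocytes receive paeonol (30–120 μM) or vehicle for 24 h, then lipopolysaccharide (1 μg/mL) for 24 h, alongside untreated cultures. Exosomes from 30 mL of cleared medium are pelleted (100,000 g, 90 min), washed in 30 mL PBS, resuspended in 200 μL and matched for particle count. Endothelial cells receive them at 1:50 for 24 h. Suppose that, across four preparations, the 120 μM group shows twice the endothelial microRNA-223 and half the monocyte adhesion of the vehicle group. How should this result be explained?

The adhesion assay responds to how sticky the endothelium has become, whatever the cause, so paeonol carried into the preparation could in principle mimic a vesicle effect. If roughly 100 μL remains after each spin, however, the wash dilutes 120 μM to 0.4 μM, resuspension halves that, and the 1:50 addition leaves about 4 nM. That is thousands of times below the concentrations used on the monocytes. Paeonol is small and only moderately lipophilic, so the tiny membrane volume of a washed pellet is unlikely to retain enough to close the gap.

Lipopolysaccharide is a more plausible passenger because it aggregates, can sediment with vesicles and activates endothelium at low concentrations. It could inflate adhesion relative to the untreated group. Both the paeonol and vehicle cultures received the same dose and processing, though, so explaining their difference would require consistently unequal carryover, for example through very different dilutions during particle matching. Nothing given indicates that, and it would not readily explain the doubled microRNA-223.

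The microRNA measurement detects any copies in the endothelial lysate, including those in surface-bound vesicles or monocytes. Monocytes are rich in microRNA-223, but even if RNA came from the adhesion wells, fewer attached cells would lower the signal, opposite to the result. Surface-bound vesicles could overstate uptake, but would still point to a difference between the preparations. If the vesicles were unchanged, equal particle numbers should give about equal microRNA-223 and adhesion.

The likeliest explanation is therefore that paeonol changes the vesicles released by stimulated monocytes, so that they deliver more microRNA-223 per particle and leave the endothelium less adhesive. Direct action of residual drug is implausible. The anti-inflammatory activity of microRNA-223 makes it a reasonable mediator, although assigning the adhesion effect to it specifically would require showing that its inhibition removes the protection.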